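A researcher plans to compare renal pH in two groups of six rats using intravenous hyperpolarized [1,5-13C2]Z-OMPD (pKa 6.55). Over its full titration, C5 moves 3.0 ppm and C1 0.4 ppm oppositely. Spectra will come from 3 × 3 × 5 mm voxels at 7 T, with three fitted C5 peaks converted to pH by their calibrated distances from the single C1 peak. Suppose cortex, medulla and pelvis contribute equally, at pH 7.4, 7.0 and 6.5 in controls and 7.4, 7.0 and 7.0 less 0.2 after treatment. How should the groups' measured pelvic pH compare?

A wrong result despite good calibration could arise because the calibration pairs C1 and C5 at one pH, whereas renal C1 averages three compartments. The protonated fractions are 0.124, 0.262 and 0.529 in controls, and 0.124, 0.262 and 0.360 after treatment, when the pelvis is at 6.8. Their means are 0.305 and 0.249.

Each apparent fraction is (3.0 × the compartment's fraction + 0.4 × the mean)/3.4. The pelvis therefore gives 0.503 in controls and 0.347 after treatment, corresponding to pH 6.55 and 6.82. Both biases are small and in the same direction, removing only about 0.02 from the difference.

Peak overlap could also mislead. After treatment, the pelvic and medullary C5 peaks lie about 0.29 ppm apart, or 22 Hz at 7 T, compared with 60 Hz in controls. Lines much broader than 20 Hz would make the treated estimate less precise. However, the pelvic peak itself moves about 38 Hz, so reasonable shimming should preserve the contrast.

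Measured pelvic pH should be about 0.28 units higher after treatment, roughly 6.82 against 6.55, close to the true rise of 0.30. The shared reference does not materially change the comparison.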